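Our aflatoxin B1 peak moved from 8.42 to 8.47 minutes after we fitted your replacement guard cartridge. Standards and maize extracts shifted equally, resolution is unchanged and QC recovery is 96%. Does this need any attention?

No, this needs no corrective action. A shift of 0.05 minutes is three seconds, or about 0.6%, and is normal after a guard change because cartridges and connections differ slightly in volume and packing. Standards and extracts moving together, unchanged resolution and 96% recovery all show that the method is working properly.

Note the change in the instrument log, update the expected retention time from your current standards if your procedure calls for it, and carry on running samples.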